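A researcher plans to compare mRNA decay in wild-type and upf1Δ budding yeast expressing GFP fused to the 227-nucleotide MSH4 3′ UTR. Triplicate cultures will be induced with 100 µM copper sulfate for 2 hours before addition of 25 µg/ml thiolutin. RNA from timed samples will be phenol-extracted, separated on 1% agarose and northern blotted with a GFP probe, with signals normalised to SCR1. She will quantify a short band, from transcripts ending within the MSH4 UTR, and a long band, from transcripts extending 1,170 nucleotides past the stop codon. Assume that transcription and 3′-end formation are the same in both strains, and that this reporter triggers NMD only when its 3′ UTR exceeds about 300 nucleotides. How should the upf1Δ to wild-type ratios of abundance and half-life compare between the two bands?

I'll follow the two RNAs from synthesis. Both strains make them at the same rates, so abundance differences must come from decay. Two hours of induction should span several half-lives, bringing each close to steady state. The short transcripts have at most 227 nucleotides of UTR, below the threshold, while the long ones have 1,170 and should be NMD substrates.

Could the short band conceal a sensitive species? Agarose will certainly merge nearby 3′ ends, but every transcript ending within the MSH4 UTR is below 300 nucleotides and therefore insensitive. A hidden species would need to extend beyond that UTR and contribute a substantial share of the signal, and nothing here suggests one. Nor should decay of the long RNA feed the short band appreciably, because yeast NMD proceeds mainly by decapping and rapid exonucleolytic digestion, leaving no stable fragment of that size.

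Next comes the shut-off. Thiolutin can leave some transcription running and can itself slow decay. A lag of a few minutes matters most for the rapidly lost long RNA in wild type, so it could shrink the measured half-life ratio, but is unlikely to erase a severalfold difference. After that, phenol extraction and blotting may recover the two sizes unequally, at roughly 1 and 2 kb, but this cancels when I compare the same band between strains. The GFP probe sees the same sequence in both, and SCR1 is stable over the chase.

I therefore expect upf1Δ to wild-type ratios near one for both abundance and half-life of the short band. For the long band, both should be clearly above one, plausibly severalfold as a rough estimate. Since steady-state abundance scales with half-life when synthesis is equal, its two ratios should be similar, with the measured half-life ratio perhaps somewhat smaller.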